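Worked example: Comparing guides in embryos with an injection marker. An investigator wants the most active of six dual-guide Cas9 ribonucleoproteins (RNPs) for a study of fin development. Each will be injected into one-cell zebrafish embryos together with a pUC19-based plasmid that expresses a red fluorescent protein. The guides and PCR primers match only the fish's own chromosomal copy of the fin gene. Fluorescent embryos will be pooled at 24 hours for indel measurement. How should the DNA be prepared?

Crude whole-embryo lysate is the right preparation. Sample preparation becomes a problem when the sequence being scored is itself on an injected plasmid. In that case, whole zebrafish lysate understates editing, a lesson drawn from bench work rather than a documented comparison, and the default is to isolate nuclei through sucrose and start with 3 fmol of RNP. The likely cause is unedited plasmid outside the nuclei, which amplifies together with the edited copies.

In this example, the guides and primers recognize only a chromosomal gene. The plasmid merely marks injected embryos. Whether it ends up in the cytoplasm, in the yolk or outside the cells, it contributes no template to the amplicon. The measurement is an ordinary genomic one and proceeds in the ordinary way.

1. Inject one-cell embryos with the marker and 1.5 fmol of RNP, the standard amount for ranking guides on genomic targets. Keep uninjected siblings to supply the reference trace.
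2. Raise the embryos for 24 hours at 28°C. Select and dechorionate 20 fluorescent embryos for each guide.
3. Place each pool directly in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K.
4. Digest at 55°C for 2–3 hours, then heat at 95°C for 10 minutes to inactivate the proteinase.
5. Amplify about 600 bp around each cut site with the gene's primers, using the lysate as template.
6. Sanger sequence the products and use TIDE to compare each trace with the uninjected reference.

The resulting percentage estimates the share of chromosomal copies that carry an indel. A low value therefore indicates a guide that edits poorly at this dose. The investigator should order the six guides by their crude-lysate values and take the highest into the fin study.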